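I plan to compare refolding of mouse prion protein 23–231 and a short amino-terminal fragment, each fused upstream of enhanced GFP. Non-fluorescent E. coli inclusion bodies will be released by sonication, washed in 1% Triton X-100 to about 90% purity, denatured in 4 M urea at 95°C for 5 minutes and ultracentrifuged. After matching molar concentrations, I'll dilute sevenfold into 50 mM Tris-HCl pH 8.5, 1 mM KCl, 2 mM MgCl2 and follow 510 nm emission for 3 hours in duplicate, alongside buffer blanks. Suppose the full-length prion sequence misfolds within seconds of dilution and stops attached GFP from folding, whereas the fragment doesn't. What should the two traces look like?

Let's imagine we got the wrong answer with perfect blanks: both samples light up, and we conclude that full-length prion protein folds well. Working backwards, something could have cut GFP loose before dilution, letting it fold alone. Buffer blanks wouldn't see that, and the flexible prion amino terminus is easy to cleave.

How much cutting would we need? To erase the contrast, a large share of the fusion must be cleaved. But we've washed away most soluble proteases, and heating to 95°C in urea should disable most of what remains. Misfolding then takes seconds, so later cleavage would probably release GFP that is already trapped. We might get a small background, and an anti-GFP blot of the starting and final samples would show any clipping.

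We should also allow for timing. These non-fluorescent inclusion bodies largely lack a mature chromophore, so GFP must fold, cyclise and oxidise before emitting. Aerated buffer at pH 8.5, with about 0.6 M residual urea, permits that.

So we expect both traces to start near the blank. The fragment fusion should lag briefly, then rise over tens of minutes to hours, perhaps approaching a plateau by three hours. The full-length fusion should stay nearly flat, close to the blank.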